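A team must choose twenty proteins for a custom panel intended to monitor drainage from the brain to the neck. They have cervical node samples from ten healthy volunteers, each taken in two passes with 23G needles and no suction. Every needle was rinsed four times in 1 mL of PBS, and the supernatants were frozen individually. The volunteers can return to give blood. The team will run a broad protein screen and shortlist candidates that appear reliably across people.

**Which tube should the shortlist be built on?**

Use the first rinse of the second pass. Rinsing dilutes a few microliters roughly a hundredfold, and the poorer, patchier recovery of first passes could make good candidates seem unreliable. Adding later rinses dilutes them further. Because evidence for this preference is sparse, screen both first rinses from a few volunteers, comparing abundance, correlation between people, and the number of proteins undetected in matched blood.

**Should a tube that looked bloody be dropped?**

No, color cannot show whether blood explains the signal. Fill an identical needle with that volunteer's finger-prick blood, rinse it with 1 mL of PBS, and process it the same way. Under a single detection rule, favor proteins repeatedly found in aspirates but not their controls. Expect only a minority to qualify in everyone.

**Can those candidates be called brain-derived?**

They cannot yet. They appear enriched in the aspirate, but could be secreted locally, delivered in lymph, or released by damaged cells. Attribution to the brain requires a comparison node from another region.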